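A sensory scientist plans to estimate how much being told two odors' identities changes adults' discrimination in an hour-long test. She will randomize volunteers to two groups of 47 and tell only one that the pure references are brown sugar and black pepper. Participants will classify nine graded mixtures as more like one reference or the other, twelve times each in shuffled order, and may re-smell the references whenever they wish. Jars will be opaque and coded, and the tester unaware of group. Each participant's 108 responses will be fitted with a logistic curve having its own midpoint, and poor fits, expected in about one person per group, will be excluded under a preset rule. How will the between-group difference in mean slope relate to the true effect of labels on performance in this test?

The main thing to check is whether anything besides discrimination could change the fitted slopes differently in the two groups. Labels might shift people's category boundaries, for example, and pooling people with different boundaries would flatten a curve. Fitting each participant's own midpoint takes care of that, provided the boundaries stay within the mixture range.

Slopes estimated from 108 binary responses tend to be slightly too steep, roughly by several percent when the transition spans several mixtures. This affects both groups and would enlarge a real difference only slightly. It would become serious if many participants switched almost perfectly between adjacent mixtures, because their estimates could become enormous despite an apparently good fit. Odor mixture judgments are usually noisy enough to make that uncommon, and it would be obvious in the individual curves.

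Excluding poor fits could also bias the comparison if it removed many more weak performers from one group. At about one person in 47 per group, there is little room for that. Dropping someone two standard deviations below the mean moves that mean by roughly 0.04 standard deviations, and similar exclusions in both groups largely cancel.

Some uninformed volunteers may recognize the odors or invent their own names, and everyone can learn from the references during the hour. That could make the benefit of being told small, but it is part of the effect she has set out to measure, namely the effect of supplying names in this particular test.

The difference in mean slope should therefore be an approximately unbiased estimate of the true effect, with the right expected sign and no important dilution or inflation. Sampling error will matter more: with about 46 people per group, the 95% interval will extend roughly 0.4 between-participant standard deviations either side of the estimate. She can proceed as planned.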